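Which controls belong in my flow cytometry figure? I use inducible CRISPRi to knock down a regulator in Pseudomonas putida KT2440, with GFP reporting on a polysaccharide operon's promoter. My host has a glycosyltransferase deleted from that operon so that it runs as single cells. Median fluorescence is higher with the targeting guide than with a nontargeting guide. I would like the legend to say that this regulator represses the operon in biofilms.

You most need both guides in a host with the glycosyltransferase intact. Your nontargeting control cannot reveal whether the knockdown matters only when polysaccharide synthesis is broken. Such dependence is a property of the cells, so a cytometer is as vulnerable as an enzyme assay.

Grow all four combinations together under your biofilm conditions, with equal induction, and verify comparable knockdown. Harvest and disperse everything. If many aggregates remain, gating on singlets could discard the very cells you care about. In that case, measure GFP per total protein in thorough, nondenaturing lysates of all four.

Show targeting versus nontargeting as a ratio and a difference for each host, after subtracting autofluorescence. Using independent cultures as replicates, fit log signal against guide, host and guide × host. The last term tests whether the ratios differ.

**Write your legend from the intact host's result.** If only the deletion host responds, reconstruct it and repeat, then label any surviving effect as specific to that background. Precedent is slim, so your hosts may well agree.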